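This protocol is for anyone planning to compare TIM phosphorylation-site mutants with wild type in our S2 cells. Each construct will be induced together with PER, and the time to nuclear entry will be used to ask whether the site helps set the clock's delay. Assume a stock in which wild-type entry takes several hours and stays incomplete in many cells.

1. Transfect inducible wild-type PER and TIM with either constitutive importin α1 or an equal amount of empty vector. In one slow subline, which probably makes too little importin α1, the addition gives earlier, fuller entry. Extra importin α1 does not alter period in flies, so a plain time course risks attributing a culture's lag to the clock.
2. Use the full-length importin. Without its importin-β-binding domain, it binds TIM more tightly but fails to drive import.
3. Include PER alone and PER with TIM mutated in its nuclear localization signal. Both remain cytoplasmic with added importin, so they show what failed entry looks like.
4. Fix at two, four and eight hours after induction, to capture both onset and extent.
5. Classify at least 100 cells per condition at each time as nuclear, uniform or cytoplasmic. Work blind, since borderline cells invite bias.
6. Let the wild-type result set the design. If importin has no effect, omit it. If it advances or increases entry, report that dose sensitivity and run every mutant with and without it.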